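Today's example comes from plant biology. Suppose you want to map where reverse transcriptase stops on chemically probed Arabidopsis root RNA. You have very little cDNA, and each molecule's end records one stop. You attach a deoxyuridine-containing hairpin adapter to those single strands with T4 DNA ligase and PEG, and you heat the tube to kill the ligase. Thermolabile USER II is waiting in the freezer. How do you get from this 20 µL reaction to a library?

Your instinct is to keep everything in one tube. After all, the enzyme cuts free adapter beautifully in ligation buffer. But in a finished, heated ligation, expect it to open only about one ligated molecule in ten, even after twofold dilution. We don't know which component is responsible. The closed molecules amplify poorly, and extra cycles are unlikely to bring their stops back.

So purify first. Add water to 50 µL, use a silica column that retains short single strands, and elute in 16 µL water. Add 2 µL of 10× CutSmart and 2 µL of USER II at 1 U/µL. Give it 15 minutes at 37°C, then run a second column to remove adapter fragments before PCR. You surrender about a tenth of your material per column, and you open the large majority of the hairpins.

Those estimates come from model oligonucleotides, so check recovery with a product-sized oligo when your input is tiny. And when you order the adapter, put the deoxyuridine in the paired stem, where it is cut better than in the loop.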